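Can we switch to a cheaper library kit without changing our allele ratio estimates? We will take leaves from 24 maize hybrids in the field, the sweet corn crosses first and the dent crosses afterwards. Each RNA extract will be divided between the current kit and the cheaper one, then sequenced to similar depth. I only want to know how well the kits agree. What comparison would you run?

The standard approach is a paired comparison within each extract, and its weakness is that it cannot reveal a bias both kits share. For a question about agreement, that is acceptable.

Harvest order would matter if you were contrasting sweet corn with dent, since ratios at hundreds of genes in field maize leaves vary with it. Here both libraries come from one extract and share a collection time and position, so order cannot confound the kit comparison.

1. Decide how much disagreement your work can tolerate.
2. Process both sets of libraries with identical alignment and reference-bias filters.
3. At genes adequately covered by both kits, calculate log2(allele 1/allele 2), keeping the same parent on top.
4. Subtract the current kit's value from the cheaper kit's within each extract.
5. Plot those differences against mean ratio and depth, looking for offsets or scatter beyond counting noise. Compare the numbers of usable genes too.

Keep your harvest plan, and switch kits if the differences fall within your tolerance.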